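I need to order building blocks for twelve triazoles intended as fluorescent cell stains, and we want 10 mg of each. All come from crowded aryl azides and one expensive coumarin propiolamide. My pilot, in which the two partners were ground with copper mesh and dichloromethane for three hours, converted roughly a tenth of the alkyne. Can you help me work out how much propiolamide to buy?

Repeat the pilot before ordering, or you could buy several times too much. Even metallic copper can benefit from a reductant, and crowded partners need time. Using stability-checked azide free of sodium azide, mill with and without 1.0 equivalent of sodium ascorbate. Measure by internal-standard NMR at 3, 6 and 8 h, continue until conversion levels off, and isolate the better batch. For each stain, divide the millimoles wanted by that fractional yield to get the millimoles of alkyne required. Few substrates support this approach, so check your most crowded azide too.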